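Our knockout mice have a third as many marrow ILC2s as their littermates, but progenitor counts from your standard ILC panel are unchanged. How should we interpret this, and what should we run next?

My best bet is a defect after the progenitor stage, in ILC2 commitment, expansion or survival. However, standard α4β7⁺ gates can miss transitional cells, because α4β7 falls as IL17RB appears, and reduced ST2 or CD25 expression can mimic cell loss.

I'd first restain sex-matched littermates for lineage, CD127, Flt3, α4β7, PD-1, IL-18Rα, IL17RB, ST2, CD25 and GATA3, counting cells per femur. Without gating on α4β7, split Lin⁻ CD127⁺ Flt3⁻ ST2⁻ IL-18Rα⁺ IL17RB⁺ cells into early (PD-1⁺) and late (PD-1⁻) committed precursors. Their accumulation would suggest blocked maturation, while their loss would suggest impaired commitment. Normal numbers of GATA3-high cells would point towards marker loss, though precursors also express GATA3. If only mature cells fall, check Ki-67 and active caspase-3. Take lung and fat too, to see whether the deficit is systemic.

Then make 50:50 mixed chimeras to test whether it is cell intrinsic, or, for a quicker answer, culture sorted progenitors on OP9-DL1 with IL-7 and SCF.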